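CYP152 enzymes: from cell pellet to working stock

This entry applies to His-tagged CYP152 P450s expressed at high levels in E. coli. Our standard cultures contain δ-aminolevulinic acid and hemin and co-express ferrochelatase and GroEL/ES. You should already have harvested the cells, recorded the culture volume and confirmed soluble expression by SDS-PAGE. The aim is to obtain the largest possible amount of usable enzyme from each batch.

Allow two days. Even supplemented cells can leave roughly half the enzyme without heme, and purifying immediately leaves it empty.

1. Lyse in 50 mM sodium phosphate, 300 mM NaCl and 20 mM imidazole (pH 8.0), then centrifuge to remove debris.
2. Add polyethylenimine to 0.1% (v/v) and centrifuge to clear nucleic acids.
3. **Measure total supernatant protein, add 0.02 mg hemin per mg, and incubate for 16 hours**, preferably cold and dark. This fills vacant sites, giving about 75% occupancy and 50% more holoenzyme. A second incubation is unnecessary.
4. Spin out precipitate to protect the column.
5. Purify on Ni-NTA, washing with 50 mM imidazole and eluting with 250 mM. Desalt into 50 mM sodium phosphate and 300 mM NaCl (pH 7.5). Both columns remove free hemin.
6. Determine heme per enzyme by pyridine hemochromagen and Bradford assays. Check turnover per heme and the fatty acid shift toward 390 nm, since nonspecific binding inflates occupancy.
7. For unfamiliar enzymes, compare occupancy and total activity against an untreated sample, because these conditions rest on limited evidence.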